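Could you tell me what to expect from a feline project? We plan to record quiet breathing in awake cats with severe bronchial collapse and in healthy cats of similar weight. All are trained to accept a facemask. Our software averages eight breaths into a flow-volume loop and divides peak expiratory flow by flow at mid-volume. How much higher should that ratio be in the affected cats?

Most people would worry about struggling against the mask, but your training should take care of that. My concern is that you are describing a process by how much it has moved. On such an axis, each stage gets space in proportion to its output, so a slow stage nearly vanishes however long it lasts.

Your ratio samples only the peak and the moment when half the air has left. If these cats empty quickly and then trickle, both points will precede the trickle, and you could wrongly call their breathing normal.

The ratio may therefore be no higher at all. That is only a suspicion for cats, but awake dogs with severe collapse can exhale in just this way, with a rapid start, a long tail and no scooping. Check by plotting flow and remaining volume against time for five to ten steady breaths per cat. Measure from when flow drops below 25% of its peak until the next sustained inspiration, and divide by total expiratory time. If the tail is there, that fraction should exceed your healthy cats' values. Rule out leaks and resting pauses, and use those controls as your reference, since canine cutoffs may not transfer.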